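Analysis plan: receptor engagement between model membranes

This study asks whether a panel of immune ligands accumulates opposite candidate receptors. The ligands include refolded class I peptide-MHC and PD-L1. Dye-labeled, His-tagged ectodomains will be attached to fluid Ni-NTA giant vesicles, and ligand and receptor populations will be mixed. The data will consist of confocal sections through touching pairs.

A bright contact can arise from membrane overlap, from receptor binding, or from a ligand binding copies of itself on the opposing vesicle. Class I peptide-MHC and PD-L1 preparations can do the last, although many similarly anchored proteins do not. Pooling all contacts would therefore risk overstating engagement.

Our primary control will be every protein imaged alone, for each preparation, at its experimental loading. No protein will be exempt because it lacks a known homophilic interaction. CD2 alone will be the negative control, and CD2 paired with CD58 the positive control.

From background-subtracted means, we will compute R = I(contact) / [I(free A) + I(free B)]. Overlap predicts 1, which we will verify with a lipid dye. Means will be compared across at least three preparations.

Populations will carry different labels. Only identified ligand–receptor pairs will support claims of engagement, with ligand–ligand pairs and single-protein baselines reported alongside them.

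Because self-binding has been described by only one laboratory and could reflect refolding, dye or aggregation, we will not interpret it as native association.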